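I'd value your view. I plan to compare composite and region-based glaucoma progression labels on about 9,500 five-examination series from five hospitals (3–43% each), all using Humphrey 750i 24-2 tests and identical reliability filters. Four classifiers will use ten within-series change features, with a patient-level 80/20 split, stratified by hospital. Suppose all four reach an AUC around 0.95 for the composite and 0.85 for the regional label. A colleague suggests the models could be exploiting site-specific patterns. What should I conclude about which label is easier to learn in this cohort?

Let me think about what a site effect would need to do here. The models would have to recognise the hospital from the inputs, hospital would have to predict the label, and that shortcut would have to help the composite much more than the regional label. Your split does put every hospital in both training and test sets, and one contributes 43% of the data, so a shortcut would carry over if it existed.

But there is little for it to work with. All five sites use the same perimeter, test pattern and reliability filters. Your features are changes within a series, which largely cancels stable offsets between sites. Case mix and testing intervals could still differ and leave some trace, but both labels are being predicted from the same patients, features and split. To create a gap of 0.10, hospitals would need very different progression rates for the composite in particular, and the ten features would need to identify those hospitals well. Nothing you describe suggests either, whereas change features have an obvious direct relationship to progression.

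Could the gap be chance? A 20% test set holds about 1,900 series. Assuming a few hundred progress under each label, I would roughly estimate standard errors of 0.01 to 0.02 for each AUC, well below the difference, even allowing for some patients contributing several series. Splitting by patient keeps the same person out of both sets, and agreement among four classifiers makes a quirk of one algorithm unlikely.

Performance at a new hospital is a separate question from the one you are asking. I would conclude that, in this cohort and with these ten features, the composite label is easier to learn, with an AUC of about 0.95 against 0.85 across all four classifiers.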